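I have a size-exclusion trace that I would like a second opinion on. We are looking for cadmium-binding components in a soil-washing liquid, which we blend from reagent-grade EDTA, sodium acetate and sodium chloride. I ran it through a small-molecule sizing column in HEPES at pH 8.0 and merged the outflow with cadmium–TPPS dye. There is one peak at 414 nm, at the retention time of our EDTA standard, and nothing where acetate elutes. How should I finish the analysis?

You can interpret this trace in the ordinary way. A flat stretch at 414 nm deserves suspicion when proteins are eluting, since they can bind the liberated dye and push its absorbance toward the 432 nm band of the cadmium complex. That is why tissue extracts call for 0.1% SDS in the reagent. Your liquid is blended from three defined chemicals, none of them a protein, so there is no reason to repeat the run with detergent.

First, inject running buffer and subtract that trace to account for injection disturbances. Next, collect the peak in a run without dye, mix a portion with the reagent, and scan from 400 to 450 nm against an equally diluted blank. Growth of the 414 nm band at the expense of the 432 nm band confirms that cadmium was removed. Assign the peak to EDTA from its match to your standard.

Describe acetate as giving no detectable response at this loading. It binds cadmium only weakly, and this qualitative test is not expected to register every weak ligand.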